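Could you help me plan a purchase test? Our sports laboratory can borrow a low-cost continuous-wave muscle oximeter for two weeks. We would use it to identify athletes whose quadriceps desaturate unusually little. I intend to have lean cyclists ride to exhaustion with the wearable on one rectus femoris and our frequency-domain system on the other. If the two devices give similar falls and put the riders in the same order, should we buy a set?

That result would show that the wearable tracks your present system. Your intended use needs more, because both kinds of instrument record smaller rectus femoris falls in cyclists with thicker fat, even among lean ones. The devices could agree perfectly and both pick out the riders with the most fat under the probe.

Add a caliper measurement at each sensor site on every volunteer. Keep the cycling protocol identical, and calculate each device's fall from light pedalling to exhaustion. Alongside your agreement plot, draw fall against fat thickness for each device, keeping to riders of one sex and comparable fitness as far as you can.

If the lines slope downward, start by trying a thickness adjustment or thickness-matched comparisons. Then check whether the same riders still stand out, and whether the devices still agree about them. If a line looks level, take comfort only from a narrow confidence interval.

A downward slope on both devices is no reason to favour the expensive one. Buy the wearable if it tracks your system closely enough for your needs, and make fat thickness part of every athlete's report.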